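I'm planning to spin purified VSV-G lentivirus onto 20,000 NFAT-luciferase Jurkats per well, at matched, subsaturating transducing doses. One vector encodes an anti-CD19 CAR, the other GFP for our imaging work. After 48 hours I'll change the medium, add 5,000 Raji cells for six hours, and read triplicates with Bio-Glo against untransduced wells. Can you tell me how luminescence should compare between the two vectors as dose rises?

Let's follow one Jurkat cell. It is spun, takes up VSV-G particles, and spends two days integrating and expressing the vector. Could that alone switch on its reporter? NFAT needs sustained calcium signalling, which particle entry does not normally supply, and purified vector brings little else. Any brief disturbance would have to persist for 48 hours, while luciferase turns over within hours, so little should remain.

Then our cell gets fresh medium and meets Raji. If it carries GFP, it encounters costimulatory ligands, but without superantigen or an engager its receptor gets no meaningful trigger. GFP also emits nothing in a luminescence read without excitation light. If it carries the CAR, it binds CD19, calcium rises within minutes, and luciferase accumulates over the six hours. Tonic CAR signalling may add some background, but this is usually small beside the antigen response, and CAR wells without Raji would show it.

We should therefore see CAR luminescence climb with dose, roughly tracking the transduced fraction and perhaps bending as the 5,000 targets become limiting. The GFP wells should stay essentially flat, near the untransduced baseline, so the gap between the vectors widens as dose rises.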